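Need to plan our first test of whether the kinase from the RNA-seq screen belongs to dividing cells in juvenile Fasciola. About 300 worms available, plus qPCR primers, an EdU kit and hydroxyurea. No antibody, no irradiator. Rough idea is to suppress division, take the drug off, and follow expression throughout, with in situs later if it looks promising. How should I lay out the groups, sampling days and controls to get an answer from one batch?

I'd run untreated, continuous hydroxyurea and washout groups, but don't make the answer depend on a rebound. After a week at around 25 mM, division can stay suppressed even as growth resumes. Start with 20 mM for four days, replaced daily, though even this may not be reversible. Sample baseline on day 0, treated and untreated on day 4, and all three groups on days 7 and 11.

Those nine samples, each with three separately cultured pools of eight, use 216 worms. Give six per sample a 24 hour EdU pulse before collection (54 worms), leaving 30 for a no-EdU control, losses and an advance check that eight yield enough RNA.

Measure the kinase alongside nanos, histone H2B, a differentiated tissue marker and two reference genes, against age-matched controls. Falling with EdU and the stem cell markers, and staying low while they do, supports expression in dividing cells. Require a rebound only if they recover. Rebounding without them, or no change despite EdU loss, argues against it. Confirm by in situ with EdU.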